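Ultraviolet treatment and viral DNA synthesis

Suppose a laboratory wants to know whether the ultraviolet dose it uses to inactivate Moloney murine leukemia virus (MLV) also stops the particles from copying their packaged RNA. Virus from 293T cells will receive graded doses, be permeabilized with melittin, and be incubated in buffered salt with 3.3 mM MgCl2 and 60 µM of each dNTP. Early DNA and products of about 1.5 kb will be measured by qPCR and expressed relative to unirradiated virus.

A loss of long DNA can be measured only if unirradiated particles make it efficiently. The obvious supplement is inositol hexakisphosphate (IP6), which stabilizes viral cores. Under these conditions, however, the reaction also needs millimolar ribonucleotides, even though they are not substrates for DNA synthesis. Without them, yield falls and 1.5 kb products nearly vanish, so treated and untreated samples could both lie close to background.

First, add pH-matched ATP to the master mix to give 6.7 mM in the reaction. This is the step that matters most. CTP at 6.7 mM is equally effective, whereas GTP and UTP at that concentration cannot take its place.

Second, include IP6 at 40–80 µM. Do not raise it to protect irradiated particles. Above 160 µM, more cores survive, but synthesis in the supplemented reaction is strongly inhibited. Extra IP6 is also a poor replacement for ATP.

Third, divide one virus stock among the ultraviolet doses and a mock exposure. Permeabilize equal amounts and incubate them for the same time in the same mix. For each dose, prepare a matching reaction without dNTPs to measure DNA that was already present.

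Fourth, quantify both targets and subtract the matching background. Confirm that the mock sample makes long DNA well above background before interpreting any treated sample.

Fifth, calculate the remaining activity for each target:

Remaining activity = net copies after irradiation ÷ net copies after mock exposure.

Where a treated sample cannot be distinguished from background, report an upper bound based on the detection limit. Keep the two targets separate, because damaged RNA may support a short copy while preventing a long one.

Conclude that a dose stops detectable copying only when both targets fall to background while the mock sample, supplied with the same ATP and IP6, makes both in abundance.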